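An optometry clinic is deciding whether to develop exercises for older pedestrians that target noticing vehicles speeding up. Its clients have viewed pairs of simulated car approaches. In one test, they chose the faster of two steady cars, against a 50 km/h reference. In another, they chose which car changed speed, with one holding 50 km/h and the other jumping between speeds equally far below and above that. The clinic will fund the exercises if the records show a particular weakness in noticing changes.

**1. What would a quick comparison of jump size with the steady-speed threshold get wrong?**

It could justify treating a weakness that does not exist. Imagine a client who can just distinguish 60 from 50 km/h. By watching final speeds alone, she can just pick out a jump from 40 to 60. Her 20% threshold becomes 40% if the whole jump is counted, and 50% if it is divided by the initial speed.

**2. What should the clinic calculate?**

It should fit each client's accuracy against d = final speed − 50 and Δ = steady test speed − 50. It should then read both at one accuracy level, compare d/50 with Δ/50, and estimate d/Δ with a confidence interval.

**3. Which outcome would support funding?**

A ratio reliably above 1 would suggest a specific difficulty. With equal, independent Gaussian noise on speed estimates, ordinary sensitivity predicts 1 from comparing final speeds, or 0.71 from comparing each car's change. Evidence on actual strategies is thin. To check whether clients see the jump itself, the clinic should retest with base speeds varying widely between cars.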